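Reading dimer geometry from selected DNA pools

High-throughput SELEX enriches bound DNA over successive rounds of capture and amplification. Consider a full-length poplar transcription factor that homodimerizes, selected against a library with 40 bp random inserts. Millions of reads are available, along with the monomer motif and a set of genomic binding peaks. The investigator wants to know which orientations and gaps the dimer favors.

Tallying reads with two consensus copies can overlook the dominant dimer, because close packing sometimes changes which bases one subunit prefers. Deeper sequencing cannot repair that assumption.

Instead, find enriched long seeds without reference to the monomer, and build whole-site matrices from each seed and its single-mismatch neighbors. Measure their enrichment in peaks over shuffled peaks. Then replace the informative bases of any altered half and rescan; matches should collapse if that half matters. How widely this occurs beyond plant MYBs is uncertain, so make these checks before declaring any tight arrangement absent.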